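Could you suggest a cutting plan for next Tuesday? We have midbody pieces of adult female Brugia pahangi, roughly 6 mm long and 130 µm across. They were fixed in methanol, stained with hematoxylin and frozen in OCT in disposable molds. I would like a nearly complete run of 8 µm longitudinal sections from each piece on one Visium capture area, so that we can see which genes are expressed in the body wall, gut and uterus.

Re-embed each piece on OCT that you have already sectioned flat on the chuck. Worms can freeze slanted in a mold, and just over 1° would cost you every full-length section, however well you aligned the block face.

After flattening the bed, keep the head angle and chuck rotation unchanged. Strip the old OCT from the cold worm, rest its whole length on the bed, cover it with chilled OCT and freeze immediately. Collect from the first glimpse of tissue. Validation is slim, so rehearse on spares and check their RNA against conventionally embedded pieces.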